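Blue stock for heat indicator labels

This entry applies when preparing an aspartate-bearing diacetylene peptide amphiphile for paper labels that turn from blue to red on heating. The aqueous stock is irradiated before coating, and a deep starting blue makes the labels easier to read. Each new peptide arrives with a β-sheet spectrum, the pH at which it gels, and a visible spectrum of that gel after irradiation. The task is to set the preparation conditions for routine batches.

The visible spectrum arises when light links suitably oriented monomers into conjugated chains. Gelation does not guarantee that orientation, so an acid-set sample may develop less color than a fluid one.

1. Dissolve the peptide at about 5 mM and pH 7, adding no salt. Leave it liquid, because fibers can be present without a gel.
2. Prepare matching portions at pH 5 and 9. The neutral starting point comes from a single glutamate-bearing amphiphile, and yours may peak elsewhere.
3. Expose all portions equally and collect spectra between 30 seconds and one hour, so that you can distinguish slow reaction from a low plateau.
4. Rank them by the area under the spectrum from 400 to 700 nm. This step matters most, because firmness and β-sheet content do not reliably predict polymer formation.
5. Calculate A640/A530, since a high ratio marks the ordered blue form that the labels need. Report both measures as relative, because neither gives percent conversion.
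6. Narrow the pH around the best portion. Rescreen whenever the sequence, salts or lamp change, as the optimum may move.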